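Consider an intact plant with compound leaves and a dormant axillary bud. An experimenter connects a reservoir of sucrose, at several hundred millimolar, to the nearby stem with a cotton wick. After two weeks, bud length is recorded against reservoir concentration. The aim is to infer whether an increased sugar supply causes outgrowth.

Sugar delivered equals sugar leaving the reservoir minus sugar retained on the way. At 300 mM or above, crystals can accumulate even on protected wicks, making the retained amount unknown and continued dormancy uninterpretable. Dilution sacrifices the dose under test, so the wick must go. Trim the bud's leaf to its two basal leaflets and immediately immerse the cut central stalk, or rachis, directly in solution. Keep it covered with liquid. Because cut surfaces gradually block, remove 0.5 cm after a week. Verify delivery with labeled sucrose, especially outside rose.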